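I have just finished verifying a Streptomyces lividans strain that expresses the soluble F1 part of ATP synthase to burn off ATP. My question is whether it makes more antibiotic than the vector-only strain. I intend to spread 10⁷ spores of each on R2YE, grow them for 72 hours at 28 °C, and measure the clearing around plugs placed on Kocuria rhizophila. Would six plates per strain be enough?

Your spore count matters more than your plate count. A thick lawn probably starves itself, which can start antibiotic production in the vector-only strain and obscure what the ATPase adds. Replication cannot fix that.

Make about 10³ viable spores per plate your main comparison, using 100 µL of a 10⁴ per mL suspension. Not every lab sees this density effect, so test it with 10⁴ and 10⁵ alongside, and work where control clearing stays small. At 10⁵, chemically different cultures may already give indistinguishable zones, so accept a negative only after LC-MS of mycelium and agar extracts.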